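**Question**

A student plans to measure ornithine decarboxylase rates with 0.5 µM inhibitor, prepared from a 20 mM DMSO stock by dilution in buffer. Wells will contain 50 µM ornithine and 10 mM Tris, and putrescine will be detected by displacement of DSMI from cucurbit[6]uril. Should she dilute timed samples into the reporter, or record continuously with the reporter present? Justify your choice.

**Model answer**

A carrier solvent can greatly outnumber the molecules of an assay, making even weak binding important. This reporter is susceptible, because DMSO competes with DSMI for the host. About 0.056% halves the signal, and a typical 0.5% vehicle removes most of it, whether or not controls are matched.

The effect depends on the final concentration, however. Going from 20 mM to 0.5 µM is a 40,000-fold dilution, which leaves 0.0025% DMSO. That is half the roughly 0.005% up to which signal loss is negligible.

She should record continuously. Further dilution would only make putrescine harder to detect. She can combine enzyme, inhibitor and reporter, start with ornithine, and compare initial slopes with vehicle controls, including the normal inhibitor wells without enzyme.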